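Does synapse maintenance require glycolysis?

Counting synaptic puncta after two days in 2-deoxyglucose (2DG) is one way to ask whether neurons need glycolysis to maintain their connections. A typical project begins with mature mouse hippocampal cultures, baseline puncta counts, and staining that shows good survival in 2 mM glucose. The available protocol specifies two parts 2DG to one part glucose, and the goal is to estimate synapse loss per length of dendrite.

Simply adding 4 mM 2DG satisfies the ratio but risks mistaking neuronal death for synapse withdrawal. Otherwise adequate glucose can become insufficient with inhibitor present, and dilute 1:2 mixtures can kill where 10/20 mM does not. Since the boundary is uncertain, test glucose/2DG at 10/20, 5/10 and 2/4 mM in several preparations, alongside each glucose level alone and with mannitol replacing 2DG. Divide propidium iodide-positive by Hoechst-positive nuclei. Count puncta only in a mixture that preserves control survival beyond two days and demonstrably inhibits glycolysis, for example by lowering NADH/NAD+.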